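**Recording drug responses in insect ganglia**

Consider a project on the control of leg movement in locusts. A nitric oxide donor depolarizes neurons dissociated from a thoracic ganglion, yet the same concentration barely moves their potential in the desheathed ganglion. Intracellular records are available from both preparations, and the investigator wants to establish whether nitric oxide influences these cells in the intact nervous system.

Calling the cells unresponsive, or crediting synaptic inhibition, could miss a response that the ganglion's own nitric oxide has already saturated. Test this first. Incubate separate ganglia with a nitric oxide synthase inhibitor or with vehicle for equal times, then apply the original donor dose, which needs no enzyme. Compare the voltage changes, each calculated as after minus before. Recovery toward the dissociated response in inhibited ganglia supports prior saturation, called occlusion. The evidence for this approach in neurons is limited, so check it in locusts, lengthening incubation until any recovery levels off.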